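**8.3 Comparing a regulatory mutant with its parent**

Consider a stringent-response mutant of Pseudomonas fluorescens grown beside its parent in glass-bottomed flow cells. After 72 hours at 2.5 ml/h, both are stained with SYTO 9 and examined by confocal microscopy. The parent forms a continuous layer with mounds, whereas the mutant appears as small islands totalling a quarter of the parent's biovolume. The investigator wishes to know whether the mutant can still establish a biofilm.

These images cannot decide the matter. Gentle flow leaves unattached cells on the glass, where they are scored as biofilm and can disguise a severe defect as a partial one. Before imaging, flush every channel identically at a faster rate. As no standard rate exists, use spare parent channels to find one that clears drifting cells but preserves the mounds. Then add propidium iodide alongside SYTO 9 to reveal damaged cells. Islands that persist and are viable indicate reduced biofilm formation. Those that wash away are described as loosely associated cells.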